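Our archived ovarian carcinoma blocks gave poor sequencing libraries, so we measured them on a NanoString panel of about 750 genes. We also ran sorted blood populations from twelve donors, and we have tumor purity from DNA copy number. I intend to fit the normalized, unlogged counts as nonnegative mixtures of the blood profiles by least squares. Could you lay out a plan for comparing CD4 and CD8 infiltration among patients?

Your main risk is a few probes with enormous counts in tumors. Whatever the instrument, squared error lets them outweigh many informative probes. Because the two T cell profiles resemble each other, the fit can accommodate such a probe by inflating one subset and shrinking the other.

Begin by selecting immune signature genes whose correlation with DNA purity is -0.2 or lower, at P ≤ 0.05. Correct batch effects across blocks and sorted cells together. Form a median profile for each population using at least ten donors, and keep just one of any populations correlated at 0.9 or higher. Discard the union of the highest 1% of signature genes in each profile.

Next, estimate abundances f for each block by minimizing Σ_g (Y_g − Σ_c f_c X_gc)², subject to f_c ≥ 0. Y holds tumor counts and X holds reference counts, for genes g and cell types c.

Then comes the essential check, because trimming blood profiles leaves behind probes that soar only in tumor tissue. Calculate the Pearson correlation of CD4 with CD8 across patients. If it exceeds -0.3, keep the fit. Otherwise, note which remaining signature probe has the largest count in each block. Strike every noted probe from all blocks and profiles, and estimate again. Cycle through this until the correlation exceeds -0.3, and use that final fit.

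A targeted panel has few markers to spare, so inspect the losses after each cycle. If subset markers are exhausted or the anticorrelation persists, give a combined T cell estimate.

Document the dropped probes and the correlations before and after. Reaching this heuristic cutoff does not demonstrate accuracy, so stain adjacent sections for both subsets, and preserve any inverse relationship they confirm. Finally, compare patients within each subset and this cancer type only. Dividing the coefficients does not yield a cell ratio.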